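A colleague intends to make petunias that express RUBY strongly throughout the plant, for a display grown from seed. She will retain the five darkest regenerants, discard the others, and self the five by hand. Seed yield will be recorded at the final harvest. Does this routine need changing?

She should count seed from the first flowers, before discarding anything. In lettuce, healthy-looking, uniformly dark RUBY regenerants self poorly and fail as fathers, yet set seed with wild-type pollen. Pigment production may drain them, or strong expressers just out of culture may be generally subfertile. Petunia could behave differently, so she should track survival and compare about ten selfed and ten wild-type-pollinated flowers per plant on a few dark and green regenerants. Until selfing proves adequate, she should keep the paler lines and give her five favorites wild-type pollen.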